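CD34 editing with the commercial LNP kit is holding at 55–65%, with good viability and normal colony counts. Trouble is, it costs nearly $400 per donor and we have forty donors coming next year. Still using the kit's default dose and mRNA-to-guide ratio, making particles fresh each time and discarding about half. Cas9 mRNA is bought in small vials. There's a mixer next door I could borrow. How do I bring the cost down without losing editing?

Stop discarding half, then titrate the dose, and keep the kit for now. Using everything you make could take you from about $16,000 a year towards $8,000 without changing the formulation. I'd work in this order.

1. Match the prep to the cells. Make what you need plus 10 to 15%. If the minimum mixing volume prevents that, cryopreserve the CD34 cells and run two donors per prep.

2. Find the lowest dose that holds editing. Try 100%, 75%, 50% and 25% of the default, at your current mRNA-to-guide ratio and one with more guide. Keep cell density, prestimulation and any ApoE supplement constant. Confirm on three donors and choose one step above where editing starts falling, to leave room for weaker donors.

3. Buy the year's RNA together. Once you know the dose, get quotes for a single lot of Cas9 mRNA, test a sample, and store single-use aliquots at −80°C. Ask for volume pricing on the guide and kit too.

4. Test whether leftovers keep. Compare fresh particles with some held for one and two weeks at 4°C, and some frozen at −80°C in about 10% sucrose. Judge them by editing, because size and encapsulation can look normal after potency drops. You can start this with your next discarded half.

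I'd only borrow the mixer if those steps leave you over budget or donor numbers will keep growing. Bulk lipids are much cheaper, but standard liver formulations may edit CD34 cells less well, and cartridges, dead volume and optimisation could swallow the saving across forty donors. If you already have an electroporator, Cas9 RNP is the better established fallback, though it can cost you some cell recovery.

Before the first study donor, run the cheaper protocol beside the current one, comparing editing, viable yield and colonies. Set your acceptable loss beforehand, say five percentage points of editing, then keep the protocol fixed for all forty.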